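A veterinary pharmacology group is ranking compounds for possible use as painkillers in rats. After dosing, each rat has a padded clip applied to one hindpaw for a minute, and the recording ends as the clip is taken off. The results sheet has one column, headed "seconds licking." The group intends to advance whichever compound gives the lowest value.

Only licking was scored, and filming stopped at release.

1. Why could the winner be worsening pain? Intense responses bring paw shaking, which probably crowds out licking and so mimics relief.

2. What should the group measure? It should time shaking and licking as joint main outcomes, then continue for about five minutes after release. The pattern rests on limited mouse evidence, so pilot rats should establish normal recovery.

3. Which results separate the possibilities? Increased shaking with lingering licking afterward indicates sensitization. Relief requires less responding, no substitute pain behavior, and intact movement.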